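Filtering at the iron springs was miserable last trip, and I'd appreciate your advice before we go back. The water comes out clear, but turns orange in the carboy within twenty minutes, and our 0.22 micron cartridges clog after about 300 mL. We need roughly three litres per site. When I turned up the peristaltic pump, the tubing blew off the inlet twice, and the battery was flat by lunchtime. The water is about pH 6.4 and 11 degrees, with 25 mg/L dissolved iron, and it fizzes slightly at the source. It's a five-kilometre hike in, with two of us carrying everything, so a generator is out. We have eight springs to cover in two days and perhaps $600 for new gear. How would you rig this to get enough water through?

I'd skip the carboy and filter straight from the spring, before the water meets air. As it takes up oxygen and loses carbon dioxide, the dissolved iron precipitates, and three litres can make roughly 140 mg of gelatinous hydroxide. While still dissolved, that iron passes through the membrane.

Fix a screened intake in the vent, clear of mats and rising bubbles, and run a short line through the pump to the cartridge. Use PharMed or Norprene tubing, since silicone admits oxygen. Flush the line before connecting, then fill the cartridge with its outlet upward. Gas can block a wet membrane, so add a three-way stopcock just upstream to bleed bubbles.

Run at 50 to 100 mL per minute, or 30 to 60 minutes per site. Use Luer-lock fittings with clamped barbs, and add a small gauge so you can stay below about 20 psi. Pumping harder mostly compacts the clog and drains the battery. If flow stalls, a pale cartridge with a gas pocket needs venting, while an orange one means an air leak or floc at the intake.

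Assuming a 12 V pump drawing 2 to 3 A, a 20 Ah lithium iron phosphate battery weighs under 3 kg and should cover a day comfortably. Recharge overnight, or take two if camping. Allow about $200 for power, $120 for plumbing and the rest for cartridges and backup 60 mL syringes, which are easier to push with a caulking gun.

Where a spring still clogs, put a litre through each of three cartridges and pool the extracts. A 5 micron prefilter helps if floc is already present, but extract it too, because it catches stalked and sheathed iron oxidizers. If you can't pump at the vent, fill bottles from the bottom to overflowing, cap without headspace, and filter immediately.

Before hiking in, run three litres through the complete rig to check for leaks and measure the current draw.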